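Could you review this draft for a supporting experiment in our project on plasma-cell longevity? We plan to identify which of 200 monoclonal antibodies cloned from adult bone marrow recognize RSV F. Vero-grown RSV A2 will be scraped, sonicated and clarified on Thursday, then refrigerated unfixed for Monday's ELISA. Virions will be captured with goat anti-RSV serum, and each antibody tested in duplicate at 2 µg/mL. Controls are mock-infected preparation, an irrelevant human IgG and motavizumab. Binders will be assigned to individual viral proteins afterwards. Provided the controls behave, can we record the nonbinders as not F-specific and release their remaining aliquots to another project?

Let's start with what a negative has to mean: the antibody met its epitope and failed to bind. At 2 µg/mL, we should detect most affinity-matured antibodies, and duplicates guard against stray well failures. The mock preparation and irrelevant IgG cover background. Polyclonal capture could mask some epitopes, but virions carry many copies of F, so wholesale blocking is unlikely. Using A2 alone may miss some subgroup B-specific antibodies, although F is well conserved and these should be a minority.

Next we ask what form F will be in on Monday. The prefusion trimer is metastable and refolds irreversibly into the postfusion form. We are scraping and sonicating the preparation, then leaving it unfixed in the refrigerator for four days. That can be adequate for detecting stable viral antigens, but it gives us no assurance that prefusion F survives. We cannot say how much will convert, and the loss could be extensive.

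Would our positive control warn us? Motavizumab recognises site II, which is present in both conformations, so it could give an excellent signal on a plate with almost no prefusion F. Meanwhile, our antibodies come from adults shaped by repeated natural infection, in whom a large share of the F response is prefusion-specific, including many of the most potent neutralisers. Those clones could read as negative with every control behaving. Assigning binders to proteins afterwards would not rescue them, and giving away the aliquots would make the error hard to correct. It would also skew our picture of which specificities persist in marrow.

There is thus a serious risk of discarding true F-specific antibodies, and we should not release the nonbinders on this ELISA. We keep them until they have been tested against prefusion-stabilised recombinant F, with a prefusion-specific antibody such as D25 confirming that the antigen is intact. Those negative in both assays can then be recorded as having no detectable F binding and released.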